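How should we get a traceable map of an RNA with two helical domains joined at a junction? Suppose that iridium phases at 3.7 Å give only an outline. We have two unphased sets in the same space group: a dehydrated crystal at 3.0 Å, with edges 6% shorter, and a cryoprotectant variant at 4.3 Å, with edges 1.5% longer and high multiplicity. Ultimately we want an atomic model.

Best answer: Extra crystals help by acting as further views of one object, but your sharpest view comes from a treatment that may have reshaped it. Averaging reinforces only what coincides. When parts shift relative to each other, no single rotation and translation aligns them all, and a vague starting image can't tell you how to align them separately.

Your dehydrated cell has lost about 17% of its volume, and the junction could bend to accommodate that. Averaging might then erase helices and persuade you that the iridium phases are worthless. Such bending probably explains this kind of failure in proteins, though the evidence is thin. For RNA it is a suspicion to test.

Average first with the closest cell, despite its 4.3 Å limit. Judge those data by I/σ and Rpim, since multiplicity inflates Rmerge. Density-modify the iridium map, mask around tentative duplexes, index consistently, and refine an operator that starts near identity. If this is helping, the backbone should become more continuous.

Then cut out each domain's improved density, and use the pieces as separate molecular-replacement models against the 3.0 Å data. Comparing their placements should reveal whether the junction bent. Calculate phases from the combined solutions, and build fully only when both domains are interpretable.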